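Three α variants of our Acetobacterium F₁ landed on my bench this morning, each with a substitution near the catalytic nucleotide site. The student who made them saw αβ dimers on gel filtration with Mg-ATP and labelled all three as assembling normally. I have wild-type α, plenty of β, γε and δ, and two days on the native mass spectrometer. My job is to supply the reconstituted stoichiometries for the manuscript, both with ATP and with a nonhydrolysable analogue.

I should test for the third αβ pair in every variant with every nucleotide. Those dimers only establish an early step. A small change at the site, such as losing α's catalytic arginine or substituting AMP-PNP, can allow pairing while capping the observed complex at α₂β₂γε. If AMP-PNP were my only analogue, I might blame a mutation for the ligand's effect.

That makes twenty reactions, with four α proteins each receiving ATP, ADP, ATPγS, AMP-PNP or nothing. I'll use 3:3:1 α:β:γε and 2 mM each of nucleotide and MgCl₂, allow an hour at 4 °C, and carry the additives into the ammonium acetate.

I'll recalculate M(γε) + n[M(α) + M(β)] for each tagged construct, allow for ε loss, and report the highest n. Wild type with ATP must reach three at the same gentle settings before I believe any shortfall. Gel filtration and δ binding will provide second opinions, since a fragile ring could escape detection.

This pattern hasn't held uniformly in other labs, so I'll verify it here before writing anything.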